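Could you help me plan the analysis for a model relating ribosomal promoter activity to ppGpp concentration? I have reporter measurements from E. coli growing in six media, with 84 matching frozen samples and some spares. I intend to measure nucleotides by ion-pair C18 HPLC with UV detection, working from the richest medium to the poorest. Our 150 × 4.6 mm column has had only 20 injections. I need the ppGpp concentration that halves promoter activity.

Secure the concentration axis before fitting. After 30–50 injections, ppGpp can divide into a sharp peak and a low hump, probably because of accumulated metals. Your order would undercount the highest concentrations and could make ppGpp seem too potent.

1. Verify that the column withstands pH 8. Pump through 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and immediately another 30 mL of 5% acetonitrile. Follow with your organic wash and ion-pair equilibration.
2. Randomize the samples and repeat this cleaning every 20–25 injections. That spacing is provisional, so inspect a ppGpp standard every tenth run.
3. Spike a rich-medium extract at the low level you expect. If you cannot quantify the addition, measure ppGpp throughout by strong anion exchange, using 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile at 1.5 mL/min, and reading at 252 nm.
4. Spike spare samples before extraction and divide your results by the fraction recovered, which may be only about half.

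Then fit promoter activity against the corrected concentrations and read off the midpoint.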